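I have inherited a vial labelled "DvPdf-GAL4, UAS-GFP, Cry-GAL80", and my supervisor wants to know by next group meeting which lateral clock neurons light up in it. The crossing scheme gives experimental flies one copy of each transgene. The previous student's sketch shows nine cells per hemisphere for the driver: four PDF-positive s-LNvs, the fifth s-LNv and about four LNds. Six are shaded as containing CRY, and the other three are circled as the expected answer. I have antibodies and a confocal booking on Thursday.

The sketch assumes that any cell with CRY makes enough GAL80 to stop its GAL4. I can't assume that. Inhibition works by binding, so a heavily driven neuron can stay on. A Cry-GAL4 map would be no safer, since amplification makes even feeble promoter activity visible.

I'll first write down two things for each group: how strongly the driver labels it and whether CRY protein is detectable. Moderate drive plus CRY suggests loss, no CRY suggests retention, and very strong drive makes me suspect escape, particularly with one copy.

For this pairing I should expect about seven of the nine to remain. The fifth s-LNv and the one CRY-positive LNd should disappear. The four PDF-positive s-LNvs should stay green despite their CRY, and the three or so CRY-negative LNds probably will too. That expectation comes from qualitative imaging and is weaker for the LNds. I also shouldn't present the GAL80-to-GAL4 ratio as a measured cause.

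On Thursday I need the one-copy flies and their siblings without GAL80, processed together and imaged with identical settings. Anti-PDF will pick out the four s-LNvs, anti-PER will find clock cells that have gone dark, and anti-CRY will separate the LNd types.

Counting won't be enough, because one missing LNd could be ordinary variation. I'll follow the fibres too. Those of the CRY-positive LNd and fifth s-LNv should vanish, while the neighbouring PDF-positive dorsal projection should keep its GFP.

If my supervisor wants only the circled cells, I'll add Pdf-GAL80 or try two Cry-GAL80 copies, then image again.

Provided the images agree, I'll relabel the vial "PDF neurons plus CRY-negative LNds". A phenotype abolished by this GAL80 would point to the two CRY-positive evening cells. One that persists could still come from PDF neurons. I won't reuse this list for another driver or insertion without checking.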